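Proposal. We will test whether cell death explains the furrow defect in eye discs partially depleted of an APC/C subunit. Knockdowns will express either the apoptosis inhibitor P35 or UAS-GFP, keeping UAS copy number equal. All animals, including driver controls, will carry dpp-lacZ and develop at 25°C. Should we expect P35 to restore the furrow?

Review. Unequal competition for Gal4 is the usual objection, but your matched UAS numbers answer it. My concern is that no group develops without the marker. A probe can move the baseline unnoticed, as when RNA-binding beacons raise the abundance of the transcript they count, probably by stabilising it. Your baseline would be knockdown plus reporter, so P35 could be asked to repair a harsher defect than you intend. I wouldn't expect rescue, since P35 can worsen this knockdown, but failure here would be hard to interpret.

Even with normal controls, dpp-lacZ can convert this knockdown's poor progression into apparent failure of initiation. Please first compare control and knockdown siblings with and without it, using Elav and furrow morphology. Define the defect in reporter-free discs and run the P35 comparison there, scoring Elav-positive area relative to the eye field.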